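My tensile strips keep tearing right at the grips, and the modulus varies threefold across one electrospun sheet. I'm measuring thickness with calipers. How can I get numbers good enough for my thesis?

Fix the thickness measurement first, because calipers crush a porous mat by a different amount each time, and that error goes straight into the modulus. The tearing is probably a separate problem caused by the jaws pinching the fibers.

1. Weigh each strip and calculate its solid cross-section as mass divided by length and bulk polymer density. Use a balance reading to 0.01 mg or better. This gives higher stresses than using the whole mat's cross-section, so state the method. If you also need mat thickness, use a low-force gauge or optical profilometer.

2. Cut strips about 10 by 50 mm with a fresh blade, pressing straight down to avoid nicks. Stay away from the thin sheet edges and keep one orientation, since drum collection can align fibers.

3. Tape each strip across a card frame with a 30 mm window, sandwiching the ends between card tabs. Clamp on the tabs, ideally with rubber-faced jaws, just tightly enough to prevent slipping. Cut the frame's sides before pulling.

4. Use a load cell of around 10 N, a preload of about 0.01 N and a speed of 5 mm/min. Fit the modulus over the same linear strain range each time, after correcting for the initial toe. A pen line at each jaw will reveal slippage.

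5. Condition the strips overnight and test at the same recorded humidity, especially if the polymer absorbs water.

For a quick check, plot force divided by mass per unit length against strain for six strips from across the sheet. If the slopes converge, thickness was the culprit. If they still differ widely, compare those regions by SEM for alignment, beads or fused fibers. Should grip failures persist, switch to a dogbone die.

For the thesis, aim for five valid strips from each of three independently spun sheets, and report the mean and standard deviation across sheets. Exclude grip breaks from strength and elongation results, and say how many you excluded.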